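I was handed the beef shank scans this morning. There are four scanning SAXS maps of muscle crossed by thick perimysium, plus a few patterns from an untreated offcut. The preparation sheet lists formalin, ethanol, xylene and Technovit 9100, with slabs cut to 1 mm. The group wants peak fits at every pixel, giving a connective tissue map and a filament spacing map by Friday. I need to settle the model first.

My instinct is to trust tough collagen, but toughness doesn't predict survival through embedding, and neither does the response to ethanol alone. This resin can erase collagen's D-period peaks while leaving the myofibril (1,0) and (1,1) pair at roughly 1.4 times native q.

I'll seed two broad Gaussians plus background at 1.4 times the offcut's positions, since unshifted windows would miss them. That factor has little evidence behind it, so I'll refine on equatorial sums. Collagen enters my model only if meridional sums show its orders. Otherwise, I'll locate the perimysium by staining.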